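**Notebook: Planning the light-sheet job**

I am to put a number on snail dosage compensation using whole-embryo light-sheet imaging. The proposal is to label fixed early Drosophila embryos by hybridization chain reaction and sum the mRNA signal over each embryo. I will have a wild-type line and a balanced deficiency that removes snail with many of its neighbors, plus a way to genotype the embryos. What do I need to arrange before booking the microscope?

My first thought is one cage and plenty of embryos, but that would only give me a precise answer for one cross direction. The snail ratio sits about 0.25 higher with deficiency mothers than with deficiency fathers. That is half the span from no compensation to full, and imaging the whole embryo will not remove it. I suspect the mothers' genotype above all, though I could not say whether the deleted neighbors, the balancer or the background matters.

So I need deficiency females with wild-type males, deficiency males with wild-type females, and a control cage using those same wild-type females' stock. I will match stages and label everything in one batch. I will also image two-copy siblings, to see whether signal shifts without a missing copy.

For each direction, R is mean one-copy signal over mean control signal, and recovery is 2R − 1. If they agree, either will do. If not, I will hand over both, pencil in the paternal value, and ask for a precise deletion before anyone builds on it. I am booking time for all three cages.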